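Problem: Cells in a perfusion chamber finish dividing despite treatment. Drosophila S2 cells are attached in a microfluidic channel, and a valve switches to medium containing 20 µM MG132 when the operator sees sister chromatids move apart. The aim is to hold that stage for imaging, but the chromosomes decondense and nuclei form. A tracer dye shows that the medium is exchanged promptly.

Switching at separation is standard for human U2OS and RPE1 cells, but comes roughly 30–60 minutes too late for S2 cells. Faster flow will not recover that time. Slow uptake is suspected, though untested.

Instead, mark metaphase cells all along a fresh channel, open the valve and keep the drug flowing. Record every position for two hours or longer, disregarding early exits. Retain cells that start anaphase between about half an hour and an hour after the switch. This range comes from few observations, so verify that those cells stay condensed in your chamber.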